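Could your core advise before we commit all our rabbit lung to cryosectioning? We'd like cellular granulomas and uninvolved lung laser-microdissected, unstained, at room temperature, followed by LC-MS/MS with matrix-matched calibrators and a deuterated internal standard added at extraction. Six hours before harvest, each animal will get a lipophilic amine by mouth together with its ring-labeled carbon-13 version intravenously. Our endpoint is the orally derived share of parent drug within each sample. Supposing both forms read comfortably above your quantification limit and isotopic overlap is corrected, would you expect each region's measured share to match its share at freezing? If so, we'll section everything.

The endpoint is a ratio between two isotopic forms of one compound in the same piece of tissue. For that ratio to change after freezing, processing must remove or add one form preferentially. Room-temperature microdissection could cause evaporation, oxidation, enzymatic degradation or adsorption of a lipophilic amine, all of which would matter for absolute concentrations. Ring carbon-13 substitution has a negligible effect on those processes at this level of precision, however, and the label does not exchange. If half of each form disappears, the oral share is unchanged.

The two routes produce different concentration histories, so granulomas and uninvolved lung may have different shares at six hours. That is part of the result being sought. Movement between regions could blur it, but unstained sections avoid the solvent baths that would redistribute drug, and thin sections dry quickly, restricting diffusion. Within a region, hours in the living animal give chemically equivalent molecules access to the same binding sites, making strongly route-selective recovery unlikely.

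Regeneration of parent from a labile metabolite would not necessarily cancel, since first-pass metabolism could enrich that metabolite in the oral form. It would require a readily reversible metabolite that is abundant relative to parent in the tissue. Nothing stated identifies one, and lipophilic amines generally accumulate in lung far more than their polar metabolites do. This remains a remote, compound-specific risk rather than grounds for delaying the work.

The deuterated standard cannot correct losses before extraction, but the share does not require that correction. The unlabeled and carbon-13 forms essentially coelute and experience the same ion suppression, and the common internal standard cancels from their ratio. Weak signal and isotopic overlap, the main remaining analytical concerns, are excluded by the stated assumptions.

Each region's measured share should therefore match its share at freezing within analytical error. Proceed with sectioning all the tissue.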